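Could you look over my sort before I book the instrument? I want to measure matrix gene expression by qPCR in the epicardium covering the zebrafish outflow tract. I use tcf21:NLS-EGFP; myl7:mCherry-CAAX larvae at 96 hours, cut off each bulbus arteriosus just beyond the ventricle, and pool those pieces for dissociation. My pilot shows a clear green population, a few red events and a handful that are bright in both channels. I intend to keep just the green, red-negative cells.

Your gate suits this preparation. Rejecting red events causes trouble when the sample is meant to include ventricular epicardium, because some of those cells carry weak mCherry at this stage and get thrown away. You are dissociating only the bulbus, so the ventricular cells at risk are neither in your tube nor part of your question. The few events that are bright in both colors are most likely doublets involving muscle from the cut edge.

Go ahead as planned. Set thresholds with nonfluorescent and single-color controls, select live singlets, and collect the EGFP-positive, mCherry-negative population. Leave the bright double-positive events out.

For a purity reference, sort some mCherry-positive, EGFP-negative cardiomyocytes separately from the leftover ventricles. Your green cells should have more postnb, wt1a and aldh1a2 than that reference, and much less sarcomeric RNA. Then run your matrix panel on independent pools, normalize to stable reference genes, and report the results as coming from tcf21-positive outflow tract cells.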